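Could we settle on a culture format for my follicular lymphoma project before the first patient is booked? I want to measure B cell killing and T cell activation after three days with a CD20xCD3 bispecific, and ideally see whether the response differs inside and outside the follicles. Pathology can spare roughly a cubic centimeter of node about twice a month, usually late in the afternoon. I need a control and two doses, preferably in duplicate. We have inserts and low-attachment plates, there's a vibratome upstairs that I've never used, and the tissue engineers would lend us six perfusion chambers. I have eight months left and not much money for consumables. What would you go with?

I'd use dissociated cells in low-attachment plates for the main result, with a few hand-cut pieces on inserts for the spatial question. With perhaps a dozen usable donors, you can't spend several learning perfusion.

- On arrival, fix a baseline piece, reserve 18 pieces of 1 to 2 mm, and press the rest through a 70 µm strainer.
- Plate 500,000 cells per round-bottom well in 200 µL RPMI with 10% serum, and freeze the surplus. Run control, 0.1 and 10 nM in duplicate, confirming the doses with a wider titration on donor one.
- At 72 hours, count live CD19-positive cells with beads, because the drug can mask CD20, and measure CD25 and CD69 on CD4 and CD8 cells. Express killing relative to each donor's control.
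- Culture three pieces on each of six inserts at the air-liquid interface, with the same treatments. Fix and stain for CD21, PAX5, CD3, granzyme B and cleaved caspase-3, treating this arm as exploratory.

If the spatial question becomes central, borrow the chambers, since larger pieces hold more whole follicles. Embed four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C, because the usual collagen sponges let lymphocytes wash out and give poorer viability. Six chambers take about two thirds of your sample and 10 mL of medium each, so budget for more drug and check that it reaches the centers. Vibratome slices of 300 µm are the alternative, with more even drug access.

If control survival is poor, read out at 48 hours. Rehearse on tonsil first, and ask about recent anti-CD20 treatment, which can block or reduce your target.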